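To apportion a tissue's proteasome activity, biochemists block one subunit, β5i, and measure what disappears. However, one subtype containing it needs extra inhibitor, possibly owing to an adjacent subunit. A minimal dose chosen on a sensitive subtype leaves some of that activity running, and β5i gets too little credit.

To label scattered neurons, anatomists inject a dilute vector that switches on a second, fluorescent one. The dilution that suits the hippocampus can leave infected Purkinje cells of the cerebellum unlit, probably because their switching threshold differs. Each recipe is borrowed from a target that responds more readily.

**Exercise**

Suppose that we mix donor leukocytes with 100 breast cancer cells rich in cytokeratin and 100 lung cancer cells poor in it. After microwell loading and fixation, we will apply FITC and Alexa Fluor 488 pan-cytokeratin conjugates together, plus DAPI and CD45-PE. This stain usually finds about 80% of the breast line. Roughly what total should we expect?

**Solution**

The quoted performance belongs to the ready responder, and says little about targets that may never cross the threshold. The lung cells stand where the stubborn proteasomes and Purkinje cells stood, so 160 is too optimistic. The size of the shortfall is particular to this stain: expect about ten lung cells, and 90 cells altogether.

Two conjugates together can cover most isoforms and still be too dim. Whereas the other methods adjust a dose, this one calls for amplification. Incubate with unlabelled IgG1 cytokeratin clones at a starting 5 µg/mL, wash, and add Alexa Fluor 488 IgG1-specific secondary at 10 µg/mL. Use IgG2a clone 5B1 for CD45, to keep the secondary off leukocytes. Then expect roughly half to three-quarters of the lung cells, and confirm this by spiking them alone.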